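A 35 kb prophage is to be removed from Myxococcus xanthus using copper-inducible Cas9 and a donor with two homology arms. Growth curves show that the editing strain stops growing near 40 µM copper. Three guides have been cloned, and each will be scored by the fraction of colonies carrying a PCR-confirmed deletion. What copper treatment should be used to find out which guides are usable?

Most people would induce for days just below 40 µM. But a deletion colony requires cutting, repair and then growth, and only cutting requires Cas9. Growth curves measure tolerance of continuous expression, so they set no ceiling on a brief exposure. Weak guides probably need more Cas9 than growing cultures tolerate. It follows that cutting should be separated from growth. Grow cells uninduced, give about 5 × 40 = 200 µM copper for one generation (four hours), provided the Cas9-free parent tolerates it, and plate without copper. Evidence is limited, so compare with mild induction before rejecting any guide.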